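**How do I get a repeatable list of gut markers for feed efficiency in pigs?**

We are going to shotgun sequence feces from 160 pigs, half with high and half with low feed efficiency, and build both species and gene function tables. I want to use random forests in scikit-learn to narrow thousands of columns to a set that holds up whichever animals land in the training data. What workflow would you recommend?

Most people would reach for SHAP, cut each ranking at its knee and keep whatever survives every split. In human gut shotgun case-control cohorts of up to a few hundred people, that produces shorter lists than Gini importance does. For gene functions, it often produces nothing at all. The AUCs are much alike, and the cause has not been pinned down.

Findings are mixed across labs, and pigs are a different host, so start with Gini and test the choice as you go. Run these steps on each table:

1. Create ten 80/20 train/test splits of the animals.
2. Fit 20 forests with different seeds in each training set, and note the unpruned AUC.
3. Average `feature_importances_` over the 20, sort from high to low and keep everything above the knee.
4. Refit on each split's survivors and cut again, for up to five rounds, saving the lists and median AUC. Expect the biggest drop in round one and little change after round two.
5. Choose the round with the highest median AUC. List the features found in ten splits, in eight or more, and in any.
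6. Compare that AUC with the unpruned value. In the human data, pruning helps with functions but can hurt with taxa.
7. Calculate SHAP from your first-round forests. Count unanimous features under both metrics, first at their own knees and then taking the same number of top features from each.
8. Inspect the features that only Gini keeps. It favors columns with many distinct values, so make sure that is not all they have going for them. Length alone doesn't make a list more biologically correct.

If you end up with only a handful, train a forest on just the features discarded since round one. If its held-out AUC is still high, try an earlier round's list first.

Provided steps 7 and 8 don't count against it, use the Gini consensus as your feed efficiency shortlist.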